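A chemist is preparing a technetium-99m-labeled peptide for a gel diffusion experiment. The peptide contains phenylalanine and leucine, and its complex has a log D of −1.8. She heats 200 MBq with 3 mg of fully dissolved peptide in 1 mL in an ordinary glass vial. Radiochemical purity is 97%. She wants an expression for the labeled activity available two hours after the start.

Labeled and unlabeled molecules share limited wall sites, so the fraction lost is approximately adsorbed mass divided by total mass. When the total is around 5 μg, a peptide with hydrophobic residues can lose over 80%, whatever its log D, which calls for silanized glass and modest carrier.

Here the total is 3000 μg. Even 10 μg on the wall would be about 0.3%, so the ordinary vial and calculation are adequate. Multiplying activity by purity and decay gives 200 × 0.97 × 0.79, or about 153 MBq, less any droplets left behind.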